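Drosophila carrying the hygromycin B resistance gene hph under an Hsp70 promoter need heat shock during development to be resistant enough for selection. With the same promoter and insertion site, G418, puromycin and blasticidin selection all work at 25°C without heat. Relying on the promoter's leaky expression because it served for another marker therefore misleads you, and you can lose the carriers you meant to recover.

The likely reason is that basal expression makes too little resistance enzyme and heat raises it, although protection through the general stress response remains possible.

If you can choose the marker, use nptII with 350 µg/mL G418, without heat. If you use hph, set up the cross on drug food at 25°C. After 24 hours, place the vials in a 37°C water bath for 30 minutes, then return them to 25°C. Heat can itself kill flies, so submerge the vials only three-quarters to help the parents survive. Repeat every two days for a week, remove the parents, and rear the progeny for two more weeks.

Titrate the drug in your own genetic background, because effective doses can differ up to about twofold. For hph, use heated vials and a series spanning at least 35 to 65 µg/mL hygromycin B. Take the lowest dose that kills all non-carriers without appreciably reducing carrier survival.

Once you have a line with a new insertion site or construct, check whether it needs heat. Rear carriers with the copy number you will select, and matched non-carriers, on solvent alone and several doses, with and without heat. Compare survival with solvent alone under the same heat treatment. If an unheated dose kills all non-carriers and spares carriers, use it. If only a heated dose does, use it with heat. If neither does, adjust the doses or change marker. This shows what works, not why.

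The requirement and its remedy are established in homozygous D. melanogaster with hph in the Hsp70-CP6 cassette at docking site VK00033, so check hph heterozygotes before relying on them. Other markers can need heat elsewhere. At one insertion on the TM6B balancer, G418 resistance needs none but blasticidin resistance is complete only with heat, likely because of the site, although construct and background also differ.

Skip the heat for G418, puromycin or blasticidin at VK00033, and for stocks kept on regular food. When you select Hsp70-driven hph, heat shock by default.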